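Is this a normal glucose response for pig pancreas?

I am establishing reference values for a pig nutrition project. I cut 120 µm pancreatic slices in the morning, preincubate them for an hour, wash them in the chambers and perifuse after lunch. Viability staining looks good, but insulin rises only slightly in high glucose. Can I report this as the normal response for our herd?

Reporting that value could attribute an effect of the blade to your pigs. In human slices, glucose-stimulated secretion is temporarily depressed after cutting, probably through stress that outlasts ordinary preincubation and washout. A viability stain cannot exclude this. The human evidence is slim, and pigs may differ, so test it directly.

Divide neighboring slices from each animal into two sets. Run one as you do now, and give the other about 24 hours in culture. Oxygen supply matters during that wait, so use coated dishes with a gas-permeable base, holding no more than three slices and 1 mL per 35 mm dish. Start with the human conditions of 30 °C, 5.5 mM glucose, protease inhibitors and fresh medium every 8–12 hours.

Give both sets identical washes and stimuli, finishing with 30 mM KCl. Express each fraction relative to mean basal insulin, and compare areas under the curve within each pig. Look at absolute insulin too, because basal leakage shrinks the ratio. If next-day slices consistently respond better, build your reference values from them.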